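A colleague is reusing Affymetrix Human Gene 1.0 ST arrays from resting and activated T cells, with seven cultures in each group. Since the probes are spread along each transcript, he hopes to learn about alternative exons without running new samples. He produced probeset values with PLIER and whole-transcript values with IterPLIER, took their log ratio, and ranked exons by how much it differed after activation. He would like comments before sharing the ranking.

The numerator and denominator of this ratio come from different estimators. IterPLIER selects a subset of probes, probably favoring bright ones that respond strongly, and its gene changes tend to outrun PLIER's exon changes. Suppose an exon reads as rising by 1.5 log2 units while its gene reads as rising by 2. The resulting −0.5 suggests skipping even if the transcript's structure never changed. Repressed genes give the opposite illusion, and activation supplies plenty of both kinds.

He should rebuild both tables with `apt-probeset-summarize -a rma`, using this chip's library files. After removing undetected and cross-hybridizing probesets and genes not expressed in both states, he can subtract log2 gene signal from log2 exon signal in each culture and test between groups.

This bias is known from exon arrays, so he should check its size on his own chip. Plotting the group difference in that ratio against gene log fold change, for both pipelines, will reveal any downward trend. He wants a flat cloud. Gene arrays have few probes per exon, which makes RT-PCR confirmation especially important.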